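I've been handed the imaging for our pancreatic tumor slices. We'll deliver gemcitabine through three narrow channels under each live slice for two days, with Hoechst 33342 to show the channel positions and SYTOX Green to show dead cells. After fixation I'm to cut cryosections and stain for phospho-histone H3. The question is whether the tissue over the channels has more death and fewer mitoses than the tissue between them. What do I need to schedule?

Ordinarily I'd rehydrate, stain, mount and collect every color in one sitting. That would cost me both dye patterns. Hoechst and SYTOX Green spread to all nuclei when fixed tumor cryosections get wet, so I couldn't locate the channels or tell which cells had died in culture.

Could I just wash harder? The spreading survives washing, overnight fixative and sucrose. Residual free dye entering cells that are now all permeable is the likely explanation, but it isn't proven. Dye might also come off one nucleus and bind another. Taking the pictures first protects me in both cases.

So I need three microscope sessions.

The first is on harvest day. I'll run 16 µM Hoechst through the channels for just the last 2 hours, since over the full two days it would creep about half a millimeter sideways. Then I'll give 0.5 µM SYTOX Green for an hour, wash, and image the labeled surface of the whole slice. That is my death measurement. I can't assume that dry sections would give trustworthy SYTOX counts.

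The second is the one I mustn't miss. After fixing and cryoprotecting, I'll cut serial 14 µm sections across the channel tracks and image them bare, with no PBS and no mountant. I need the tissue edges in the frame along with the blue bands. I'll write "keep dry until imaged" on the slide box.

The third comes after staining those sections, or their neighbors, for phospho-histone H3. I'll match each image to its dry partner by contour, with the mitotic signal hidden so that it can't steer me. The middle of each dry band gives a channel position.

I don't have an established accuracy for that matching, so I won't make claims about individual cells at a border. I'll compare broad zones over and between the channels, and I'm booking all three sessions today.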